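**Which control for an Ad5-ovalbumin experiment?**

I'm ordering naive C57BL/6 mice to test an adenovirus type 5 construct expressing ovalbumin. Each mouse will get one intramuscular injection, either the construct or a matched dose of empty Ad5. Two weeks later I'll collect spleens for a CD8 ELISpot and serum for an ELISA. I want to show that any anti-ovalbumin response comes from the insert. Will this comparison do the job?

**Best answer**

Compare the ovalbumin group directly with the empty-vector group, as you planned. Both get the same capsid, backbone and injection, which leaves the insert as the difference between them.

Empty Ad5 becomes a problem when it is given ahead of an Ad5 vaccine and those mice are treated as an ordinary one-dose group. The earlier exposure usually weakens their antibody and CD8 responses to the encoded antigen, making a prime look more valuable than it is. Labs get differing results on this, so anyone using that schedule should check it against mice given buffer first.

Your mice are naive and get one injection each. There is no previous vector exposure, and no later vaccine for the empty vector to interfere with.

Match the particle dose, volume and route, randomize the mice, and run samples from both groups on the same plates. Subtract each mouse's unstimulated ELISpot background, then report the group differences in spots and log antibody titer with confidence intervals. Go ahead with your two groups.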